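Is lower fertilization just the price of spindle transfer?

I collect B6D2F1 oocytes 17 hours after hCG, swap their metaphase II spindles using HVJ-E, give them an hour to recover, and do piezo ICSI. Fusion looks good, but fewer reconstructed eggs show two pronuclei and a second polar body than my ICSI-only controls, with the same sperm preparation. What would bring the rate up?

You may recover most of that gap by reversing the order. HVJ-E does not guarantee that eggs stay arrested. The manipulation can activate them, probably through calcium entry, and your recovery hour lets meiosis proceed without sperm. Newly fused membranes may also withstand injection poorly.

Put the sperm into the intact recipient, well away from the spindle. Go directly into cytochalasin B for 5–10 minutes, using only about 2.5 µM because residues can prevent polar body extrusion. Take out the recipient spindle and prepare the donor karyoplast. Give half its surface 40–60 seconds in HVJ-E, place it beneath the zona, and maintain contact for 3–5 minutes. Once it fuses, wash thoroughly. Handle a few eggs at a time, since delays after injection are untested.

This has not helped consistently in other labs, and younger oocytes may gain less. Split your collections between the two orders until you have about 80 in each, keeping your ICSI controls. Score normal zygotes per reconstructed egg, and stain some rested, uninjected eggs for tubulin and DNA to check for anaphase.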